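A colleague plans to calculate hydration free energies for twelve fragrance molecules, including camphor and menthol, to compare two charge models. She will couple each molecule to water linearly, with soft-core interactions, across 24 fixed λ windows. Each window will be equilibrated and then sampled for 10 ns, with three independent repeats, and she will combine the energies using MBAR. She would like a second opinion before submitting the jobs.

Water needs time to make room for a solute, and forcing a cavity open within a few picoseconds dissipates work. That is why the coupling path matters in fast hydration switches. For those, enveloping distribution sampling (EDS) with negative smoothness opens the cavity sooner and more gently, and almost always wastes less work than linear coupling. Bulky molecules such as camphor are the kind that benefit most.

In this plan, however, λ stays fixed while the data are collected. The water settles around the solute beforehand and is then sampled for nanoseconds, so no switching work enters the estimate. EDS brings no clear improvement to equilibrium hydration windows, and there is no reason to implement it here.

She should discard the equilibration frames, evaluate each saved configuration at all 24 λ values, and run MBAR on decorrelated samples. The routine checks of neighboring-window overlap and agreement among repeats will show how finely she can distinguish the charge models. My recommendation is to submit the jobs with linear coupling, as written.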